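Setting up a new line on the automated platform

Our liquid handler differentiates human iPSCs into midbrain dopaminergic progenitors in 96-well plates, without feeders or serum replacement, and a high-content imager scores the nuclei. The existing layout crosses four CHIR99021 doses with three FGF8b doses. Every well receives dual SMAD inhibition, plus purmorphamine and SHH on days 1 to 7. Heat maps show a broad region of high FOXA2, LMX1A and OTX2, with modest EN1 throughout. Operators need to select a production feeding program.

1. Add purmorphamine duration to the layout, comparing removal on day 7 with treatment through day 16. The existing grid cannot reveal a limitation that every well shares. Hedgehog stimulation can go on increasing the EN1-positive fraction well after FOXA2 has reached its plateau.

2. Dispense Neurobasal with B27, 100 nM LDN193189, 10 µM SB431542 and about 0.8 µM CHIR on day 0, and omit SB431542 from day 5. Choose a CHIR dose that slightly lowers OTX2 transcripts without inducing GBX2, to avoid hindbrain patterning.

3. Start 2 µM purmorphamine and 100 ng/mL SHH on day 1, because day 0 addition can cost LMX1A or consistency. Keep SHH until harvest in both arms so that only purmorphamine differs.

4. Program 100 ng/mL FGF8b from day 9 and 7 µM CHIR from day 11, both until harvest. The benefit of extension may differ without these additions.

5. Fix every well on day 16. EN1 is still climbing after day 13, so unequal ages would distort the comparison.

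6. Rank programs by EN1/LMX1A double-positive nuclei divided by total nuclei, requiring that FOXA2 and OTX2 remain high. This choice matters most, since FOXA2, LMX1A and OTX2 maps can look identical across wells with very different EN1. Transcript levels do not give the positive fraction.

7. Run at least three independent differentiations and save the consistent winner. Neighboring wells are only technical replicates, and the effect has not been widely confirmed.

8. Check for OTX2 in EN1-positive nuclei and for low GBX2 and KROX20, because EN1 also labels anterior hindbrain. Mature a spare plate to confirm EN1 and FOXA2 in TH-positive neurons.

9. Tune harvest day and the CHIR boost afterward, one at a time, so that their effects stay distinguishable. Expect less from extension in any program that already gives high EN1.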